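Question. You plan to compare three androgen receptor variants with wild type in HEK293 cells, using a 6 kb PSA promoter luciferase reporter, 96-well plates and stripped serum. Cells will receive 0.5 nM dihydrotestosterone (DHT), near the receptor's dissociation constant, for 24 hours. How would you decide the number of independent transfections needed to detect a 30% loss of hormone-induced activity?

Model answer. A replicate calculation assumes that there is a response to lose, but this stimulus was chosen from a different measurement. When a stimulus falls short of the threshold for the response actually recorded, strong and weak responders look alike. Touch testing in rats has this problem: filaments suited to paws are often too gentle to make a feeding rat withdraw its chin, so different sensitivities all score as no response.

Here a dose suited to binding may be too gentle for the promoter. If wild type barely rises above vehicle, even many replicates could leave impaired variants looking normal.

An androgen reporter's hormone requirement depends strongly on its promoter and can far exceed what affinity implies. In COS-7 cells, PSA can give under twofold induction at 1 nM but roughly twentyfold at 10 nM, whereas a tandem-element reporter responds well at both. Laboratories disagree, so this needs checking in HEK293 cells.

I would first titrate wild type on both reporters, using vehicle and 0.1, 0.5, 1, 2, 3, 5, 10, 30 and 100 nM in three independent experiments. I would then select doses that clearly induce PSA, and calculate replicate numbers from the variance at those doses.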